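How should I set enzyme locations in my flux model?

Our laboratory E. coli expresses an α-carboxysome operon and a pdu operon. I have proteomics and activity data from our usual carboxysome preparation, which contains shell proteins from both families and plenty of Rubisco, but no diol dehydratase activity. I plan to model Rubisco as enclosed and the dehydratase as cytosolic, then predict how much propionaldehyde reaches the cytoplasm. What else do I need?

Best answer: Establish where the dehydratase is first, because your prediction depends on it. A carboxysome preparation can miss Pdu compartments, even when the particles have similar sizes and share shell proteins. Divide a fresh culture before lysis, run the standard carboxysome and Pdu purifications unchanged, and assay both enzymes in both products. If intact Pdu particles carry the dehydratase, give it a compartment in your model. If it is still missing, test the lysate and discarded fractions. This selectivity is known only from Salmonella, so check yours by putting single-operon strains through both procedures.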